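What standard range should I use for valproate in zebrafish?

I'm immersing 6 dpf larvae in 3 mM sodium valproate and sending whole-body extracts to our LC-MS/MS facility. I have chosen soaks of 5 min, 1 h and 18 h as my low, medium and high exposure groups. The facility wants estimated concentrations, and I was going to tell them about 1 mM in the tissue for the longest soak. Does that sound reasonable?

Tell them tens of micromolar, and don't label the groups yet. Your "high" group could contain as little as your "low" one.

A sensible planning ratio for those times is 1 : 3 : 1, at about 1–3% of the bath. For you, that means something like 30, 90 and 30 µM, so 1 mM could be around thirty times too high. Valproate is mostly ionized and enters poorly. A steady climb also requires unchanging uptake and elimination constants, which you can't count on in larvae with active livers and kidneys.

Not every lab sees the same pattern, and the evidence is slim, so treat your first run as a check:

1. Add 30 min, 3 h and 8 h, because the true peak could lie between your samples. Put at least six larvae in each tube and run three independent days. Pilot again if you change dose, medium or age.

2. Ask for standards in larval homogenate corresponding to 3–300 µM in tissue. Allow for dilution: extract concentration = tissue concentration × pooled mass / extract volume. For example, 2 mg of larvae at 30 µM extracted into 100 µL gives 0.6 µM.

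3. Time the wash, using something like 15 seconds in 1% BSA, and submit a dip-and-wash control. Clinging bath equal to 1% of larval volume would contribute 30 µM by itself.

4. Use µM = (ng/g) / molecular weight, with density taken as 1 g/mL. Plot the points, and skip the plateau fit unless they actually level off.

If you get a drop, have the leftover bath assayed, read its pH, record larval health and look for metabolites before calling it metabolism. A night in valproate can make larvae sluggish, so toxicity is possible. Test any drug effects at your collection times too, because seizure protection can outlast the higher levels, and whole-body numbers won't tell you what is in the brain.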